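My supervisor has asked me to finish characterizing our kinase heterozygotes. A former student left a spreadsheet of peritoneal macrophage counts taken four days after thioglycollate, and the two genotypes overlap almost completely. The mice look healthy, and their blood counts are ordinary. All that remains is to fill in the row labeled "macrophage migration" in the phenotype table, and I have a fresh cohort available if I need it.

I am tempted to type "unchanged," but the spreadsheet only says how many cells were present. Slower recruitment combined with slower departure could produce the same total. That is only a plausible story, so I will use the cohort to check for a hidden defect.

After verifying that our lipopolysaccharide (LPS) clearly reduces wild-type recovery, I will repeat the thioglycollate injection. On day 4, a random half of each genotype gets 1.25 µg LPS in 250 µL intraperitoneally, and the rest get PBS. I will count live lavage macrophages four hours afterward.

My statistic is the heterozygote LPS/PBS ratio divided by the wild-type ratio, using geometric means. Its confidence interval comes from the genotype-by-treatment interaction on log counts. An interval wholly above 1 points toward poor exit.

Even if that looks fine, I will put LPS-unexposed cells in transwells for 18 hours, comparing basal and MCP-1-driven movement separately. Concordant defects earn "impaired." I will enter "unchanged" only if both assays meet preset equivalence margins. Otherwise the row will say "inconclusive" or name the affected assay.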